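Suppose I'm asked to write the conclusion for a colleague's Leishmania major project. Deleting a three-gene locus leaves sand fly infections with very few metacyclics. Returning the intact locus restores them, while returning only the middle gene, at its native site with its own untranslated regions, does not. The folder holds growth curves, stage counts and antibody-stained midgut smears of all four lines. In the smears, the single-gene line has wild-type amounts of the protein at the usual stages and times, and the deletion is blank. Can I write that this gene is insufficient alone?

A failed rescue tells me about sufficiency only if the protein was there to do its job. In L. major, a single gene restored at its native site can be regulated normally in culture and make transcript in the fly, yet show no detectable protein in the gut. If the folder held only culture blots and fly RNA, I would have to leave the question open.

So where does my protein evidence come from? It comes from midgut smears, which sample the very place where development was scored. The amount and timing match wild type, and the blank deletion tells me that the signal depends on the locus. The intact-locus line develops, so the defect can be repaired by returning the deleted DNA.

That makes the ordinary reading the right one, and I have no further experiment to request. I'll put the smear images next to the stage counts and write: "The middle gene is insufficient alone to restore metacyclic production in sand flies, despite normal expression of its protein."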